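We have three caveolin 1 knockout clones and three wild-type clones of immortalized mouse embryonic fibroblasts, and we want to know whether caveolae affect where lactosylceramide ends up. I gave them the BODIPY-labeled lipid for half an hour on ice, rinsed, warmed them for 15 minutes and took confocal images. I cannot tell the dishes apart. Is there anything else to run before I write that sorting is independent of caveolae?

Yes, run a sustained load, because this slow pathway's defect emerges after hours of lipid excess. Leave 5 µM albumin-complexed probe on for 3 hours at 37 °C, wash, and chase for 1 hour. Add 20 nM LysoTracker Deep Red late, image live, and compare the fraction of BODIPY signal in lysosomes. Expect lysosomal puncta in knockouts and a perinuclear pool in wild type. Merely extending your chase supplies no additional lipid. Your 15-minute match is the expected control. Reports from other labs are mixed, so check that the difference holds across your clones.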